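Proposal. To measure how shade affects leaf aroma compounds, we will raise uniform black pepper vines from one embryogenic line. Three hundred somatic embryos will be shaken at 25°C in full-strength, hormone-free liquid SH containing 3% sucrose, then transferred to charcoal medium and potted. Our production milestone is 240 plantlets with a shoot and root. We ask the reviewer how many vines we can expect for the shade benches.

Review. The milestone describes an intermediate, whereas the project needs something that functions independently. Wherever further demands follow a checkpoint, some of what passes will fail them, and the checkpoint gives too hopeful a figure. Microbiologists meet this when Pseudomonas mutants clear milk agar normally but grow poorly alone on milk protein, because the plate doesn't reveal a missing second enzyme.

A shoot and root are similarly incomplete evidence. You will probably meet the milestone, but sucrose-grown pepper plantlets tend to be glassy, with weak taproots, and the charcoal passage still leaves about half to die. Expect roughly 130 vines, and half-empty benches.

The conversion sugar is the main thing to change. With glucose, taproots are thick and branched, and about 99% survive direct potting, though the evidence covers few varieties and greenhouse survival may be lower. Multiply on 10 g/L sucrose, then convert on 30 g/L glucose alone, replacing the medium at day 15 and potting around day 30. Confirm this in your line with at least three flasks per sugar, and restate the milestone as plants alive after hardening.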